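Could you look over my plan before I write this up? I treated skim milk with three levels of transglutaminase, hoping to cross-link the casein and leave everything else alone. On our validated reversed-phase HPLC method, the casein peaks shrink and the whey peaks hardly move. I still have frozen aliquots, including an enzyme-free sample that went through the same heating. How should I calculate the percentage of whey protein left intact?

You need a second kind of separation before you can give that percentage. In treated milk, whey peaks can hold steady or rise while the monomers are being consumed, probably because cross-linked material shares their retention times. Validation on ordinary milk never tested for this, and another reversed-phase method may be misled too.

First, thaw the aliquots and run them on a non-reducing 4–20% SDS-PAGE gel beside milk protein standards. If the β-lactoglobulin or α-lactalbumin monomer bands weaken as the dose rises, those proteins are being modified.

Next, calibrate the densitometry within its linear range. The percentage remaining is 100 × treated monomer concentration ÷ heated control monomer concentration. This tells you nothing about native folding.

Then calculate the same ratio from your peak areas. Anything above 100% by more than your repeatability signals interference, since the enzyme makes no whey protein. A value near 100% could be loss and overlap cancelling.

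Your whey proteins may really have survived, but say so only if the gel is precise enough to exclude a loss that matters.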